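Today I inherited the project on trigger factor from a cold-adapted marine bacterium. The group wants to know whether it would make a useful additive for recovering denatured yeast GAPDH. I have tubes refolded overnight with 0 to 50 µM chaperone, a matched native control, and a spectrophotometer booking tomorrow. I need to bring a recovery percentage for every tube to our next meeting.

I should extend that booking. Bound subunits may be practically folded yet inactive until they assemble, and chaperone carried into the cuvette keeps recapturing them. Early slopes would therefore penalize my highest doses most. I will try 45 minutes per trace, continuing if it still bends upward, and fit its steepest sustained straight portion. Recovery is 100 times that slope divided by the native control's steepest slope, both corrected for the blank. I cannot assume this pair behaves like the familiar one, so I will check whether more chaperone prolongs the lag.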